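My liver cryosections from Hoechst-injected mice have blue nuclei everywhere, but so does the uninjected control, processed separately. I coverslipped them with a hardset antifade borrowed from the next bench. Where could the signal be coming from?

My best bet is that the borrowed mountant contains DAPI. Many hardset antifades come with and without it in nearly identical bottles, and DAPI looks just like Hoechst through the usual filters. Your uninjected control was processed separately, so crisp blue nuclei there point to something applied to both sets of slides.

These are the sources I'd check, in order:

1. Read the mountant's full label for DAPI or NucBlue, which is Hoechst, and ask the owner whether they added any. If so, replace it with a plain version.
2. A shared buffer, antibody mix or staining jar may carry nuclear dye from someone else's counterstain. Fresh solutions and clean jars will fix that.
3. Liver autofluoresces under UV, but this is mostly cytoplasmic or granular, usually with darker nuclei. It is only a candidate if the blue turns out not to be nuclear at higher power, in which case use the control to set your background.

For a quick test, cut three fresh sections from the uninjected liver onto separate slides and look at them dry. Mount one directly in the borrowed antifade, one in fresh PBS or glycerol, and take the third through your usual solutions before mounting it in PBS. Compare them after 15 to 30 minutes at the same exposure. Blue nuclei only in the first implicate the mountant, while blue nuclei in the third implicate your processing.

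If it is DAPI, recut from your blocks, which are unaffected. You can't reliably wash it out of the mounted slides or separate it from Hoechst with ordinary filters. Image the new sections dry before any staining, since injected Hoechst spreads once they are wet, and use a far-red counterstain such as DRAQ5 afterward if you need all the nuclei.

The injected livers may still be blue nearly everywhere, because liver is so well perfused. The result to look for is dark nuclei in the control.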